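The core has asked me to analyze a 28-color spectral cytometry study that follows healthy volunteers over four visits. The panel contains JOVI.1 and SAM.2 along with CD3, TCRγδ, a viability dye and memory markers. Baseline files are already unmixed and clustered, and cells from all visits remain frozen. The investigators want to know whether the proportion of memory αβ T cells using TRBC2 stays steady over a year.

Spectral unmixing and clustering still depend on enough antibody binding. If SAM.2 stains weakly, some TRBC2 cells will form an apparently chain-negative cluster, and changes in staining could pass for changes over time. Dropping that cluster and renormalizing would still understate TRBC2.

I can't assume this happens in our panel, because reports differ and it is unsettled whether direct conjugation helps. I'll manually gate live CD3+TCRγδ− single lymphocytes from several volunteers and view both chains together. I need two distinct populations, very few cells lacking both, and a TRBC2 percentage close to the TRBC1-negative percentage. If that fails, I'll ask the core to validate another clone, perhaps JX1.1, and use it for every visit. My denominator will be all memory αβ cells.

Should restaining prove impossible, I can report their TRBC1-negative fraction as inferred usage, as long as the cells are healthy and resting and show two clean peaks. Any later patient arm will need both stains working, since tumors can lack either signal and TRBC1 alone can yield false dim subsets even without malignancy.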